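A membrane biochemist would naturally assume that vesicles consuming oxygen are ready to make ATP. Yet adding the detergent-purified enzyme ETF:QO to finished vesicles supports electron flow while impairing ATP synthesis, probably because the membrane now leaks protons.

My other reading concerns Mff, a mitochondrial protein. Stably restoring it to knockout fibroblasts can bring back mitochondrial division without the interferon response, probably because it becomes overphosphorylated. In both cases a real success conceals a failure, because the wanted function has an additional requirement.

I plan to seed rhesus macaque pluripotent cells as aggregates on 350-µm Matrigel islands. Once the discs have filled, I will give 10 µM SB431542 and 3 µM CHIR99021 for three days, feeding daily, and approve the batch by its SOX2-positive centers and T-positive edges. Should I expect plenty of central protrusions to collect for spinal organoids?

I too would be approving one thing by measuring another. Staining is my oxygen consumption or mitochondrial division, and protrusion is my ATP or interferon. Cells can take the right identities without building the right shape, so the stain could exaggerate my harvest.

Neither reading tells me what would spoil the shape. That comes from human cells, where islands full at induction mostly become domes, usually with correct markers. Crowding may disturb the necessary forces, though this is unproven. I therefore suspect that I would get well-patterned domes, but macaque cells need their own test.

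I will start the drugs at roughly 50%, 70% and 90% coverage, alongside a confluent control. On day three I will use confocal side views to distinguish a localized protrusion on a flat base from a colony-wide dome, and choose my coverage by protrusion frequency and height.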